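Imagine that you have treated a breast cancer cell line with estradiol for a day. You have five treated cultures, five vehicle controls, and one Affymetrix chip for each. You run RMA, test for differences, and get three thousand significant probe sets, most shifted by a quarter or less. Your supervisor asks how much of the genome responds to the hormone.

Answer "three thousand genes" and you may be reporting mostly distortion. Even after RMA, chips can read slightly high at some intensities and low at others, especially when increases and decreases are unbalanced. If that pattern differs between groups, quiet, unchanged genes become significant. If it differs among replicates, real changes get buried.

So plot M, the difference between group log2 means, against A, their average. An ordinary scatter plot can hide the trouble. Do you see an arch or an S, with your hits strung along it?

Then you need genes that hold their place. Rank genes on every chip, throw out those whose ranks vary most, and rank again, reaching five thousand in four rounds. For each chip, recalculate M and A against a trimmed average of all chips. Run lowess through just those five thousand, which keeps real hormone targets from steering the curve, and subtract it from every gene. Now test.

The support for this comes from Affymetrix data where truth was unknown, and from simulations, so check that your own plots straighten and your replicates tighten.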